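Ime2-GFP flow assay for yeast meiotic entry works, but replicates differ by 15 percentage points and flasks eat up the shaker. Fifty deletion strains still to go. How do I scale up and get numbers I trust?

Move to 24-well deep-well blocks, standardise the presporulation culture, and run wild type in every block. A 15-point spread most often comes from differences in growth state, density or aeration, magnified by sampling while the GFP-positive fraction is rising steeply.

Assuming SK1, I'd start like this:

- Revive strains on glycerol plates to exclude petites, then grow separate diploid colonies in YPD for 24 hours.
- Dilute to OD600 0.3 in BYTA and grow for 16 to 18 hours at 30°C. Check that cells are mostly unbudded, and record the OD, since slow growers can masquerade as entry mutants.
- Wash and resuspend at OD600 1.8 in sporulation medium from a single batch. Use 1 to 1.5 mL per well under a breathable seal, at about 300 rpm, or faster on a small-orbit shaker.
- Sample at 0, 2, 4, 6 and 8 hours, which separates a delay from a block. Slower backgrounds need sampling out to 24 hours or more.
- Fix briefly in formaldehyde, about 10 minutes, then wash and read in 96-well plates. Confirm once that your GFP signal survives this.
- Sonicate lightly, gate singlets and collect 10,000 cells. Set the threshold with an untagged strain at the same time point, because autofluorescence changes during starvation.

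Before committing the deletions, run one pilot with wild type across a block and in a flask, plus an ime1 deletion if you have one. Disagreement between repeat reads of one sample points to the cytometry, between wells of one preculture to aeration or evaporation, and between precultures to growth state. Aim for wells within about five points. If blocks lag behind the flask, reduce the volume or use tubes on a roller drum.

Fifty strains plus controls fit in three blocks. Run them on three separate days with shuffled positions, compare each with its own block's wild type, and treat days as your replicates. Confirm hits in flasks with independent transformants and DAPI counts of meiotic divisions.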